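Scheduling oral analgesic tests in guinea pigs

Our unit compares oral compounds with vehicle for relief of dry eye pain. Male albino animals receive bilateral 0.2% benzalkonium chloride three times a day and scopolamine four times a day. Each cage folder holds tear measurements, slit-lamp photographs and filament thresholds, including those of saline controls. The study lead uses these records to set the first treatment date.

A baseline taken around day 10 would capture temporary numbness, the opposite of the intended pain state.

1. Continue induction under veterinary oversight and humane endpoints, because ulcers usually subside and hypersensitivity emerges despite dosing.
2. Measure baseline on day 21. Since timing evidence is limited, randomize only animals with largely resolved ulcers and edema, persistent dryness and above-control sensitivity.
3. Maintain both inducers during treatment on days 22–35, so that withdrawal cannot imitate relief.
4. Compare with concurrent vehicle animals and inspect corneas, because sensitivity drifts upward and injury lowers it.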